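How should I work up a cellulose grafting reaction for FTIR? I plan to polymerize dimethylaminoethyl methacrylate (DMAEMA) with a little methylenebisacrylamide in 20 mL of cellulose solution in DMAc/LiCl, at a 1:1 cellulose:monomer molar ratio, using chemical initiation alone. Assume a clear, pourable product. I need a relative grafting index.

An ester band adds up all the polymer present, so it overstates grafting if unattached material stays in the sample. In this chemistry, the candidate is crosslinked microgel. At 1:3 or 1:5 feeds it can make up most of the signal, and has to be removed by dilution, centrifugation and filtration before water is added.

That takes a substantial crop of particles, though. At your 1:1 feed they appear only after irradiation, and even then are too sparse to pellet. You aren't irradiating, so use the ordinary workup. Pour the mixture into excess deionized water and soak for about five days, changing the water every two days. Vacuum-dry to constant mass, and divide the intensity at 1724 cm⁻¹ by that at 897 cm⁻¹.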